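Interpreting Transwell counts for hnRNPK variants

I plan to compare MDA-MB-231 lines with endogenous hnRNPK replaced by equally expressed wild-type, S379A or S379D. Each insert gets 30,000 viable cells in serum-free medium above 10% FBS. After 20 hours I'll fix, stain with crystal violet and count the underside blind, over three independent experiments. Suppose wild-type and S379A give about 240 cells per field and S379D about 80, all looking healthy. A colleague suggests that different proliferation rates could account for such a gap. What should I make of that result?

Let's start with what a count on the underside contains: cells that crossed, plus their daughters, minus any that fell off. The stained-membrane method suits adherent cells that can squeeze through a pore, grip the far side and cross faster than they multiply. It can mislead with suspension cells, which drop into the well, or over incubations lasting several doublings. MDA-MB-231 cells adhere well, cross the usual 8 µm pores readily and double in roughly 25 to 35 hours, so they have the properties we need.

Now we can give your colleague's idea its best chance. Suppose wild-type grows at full speed from the moment of seeding, while S379D never divides. Over 20 hours, that gives us a difference of roughly 1.5- to 1.7-fold, turning 80 cells into about 120 to 140. To reach 240 through growth alone, wild-type would need to double about every 13 hours while S379D stood still. Even our generous case is unrealistic, because the cells have just been detached, they start in serum-free medium, and a healthy line that we can expand is unlikely to be arrested. With doubling times of, say, 28 and 40 hours, we would get a difference of only about 15%.

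Could S379D cross normally and then fall off? We would need to lose two thirds of the arrivals, which is unlikely for healthy-looking cells of this strongly adherent line. A glance at the bottom of the well would reveal a loss that large.

So we should read the result as a real reduction in Transwell migration towards serum, with S379D at about a third of wild-type and S379A having no detectable effect. Growth could shift that ratio a little, but it cannot plausibly explain the gap. A parallel 20-hour cell count would give your colleague a number, and we have no need for a proliferation blocker.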